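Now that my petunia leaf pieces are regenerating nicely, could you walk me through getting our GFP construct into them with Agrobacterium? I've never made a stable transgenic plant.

Use fresh leaf pieces on your current regeneration medium, since tissue already making shoots tends to give chimeras. Check your construct's plant marker first; I'll assume kanamycin.

Grow Agrobacterium carrying it (LBA4404 or EHA105) overnight and resuspend to OD600 0.3 in liquid MS with 100 µM acetosyringone. Dip about 100 pieces for ten minutes, blot well, and co-cultivate for two days in darkness at 23°C.

Transfer to the light on medium with 100 mg/L kanamycin and 300 mg/L timentin, subculturing fortnightly. Include uninoculated pieces with and without kanamycin to check selection and regeneration.

After four to eight weeks, root fluorescent shoots on hormone-free MS with timentin and 50 mg/L kanamycin, taking one per explant so lines are independent. Confirm by PCR, and expect potted plants in three to four months.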